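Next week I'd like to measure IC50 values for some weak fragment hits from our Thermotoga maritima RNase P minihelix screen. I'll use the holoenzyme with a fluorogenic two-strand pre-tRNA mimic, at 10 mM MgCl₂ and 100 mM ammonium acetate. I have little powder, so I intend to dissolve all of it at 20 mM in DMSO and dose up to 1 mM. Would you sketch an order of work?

Leave the powders dry for one more day. Your top dose means 5% DMSO, well within the 30% that the high-salt minihelix reaction accepts, but beyond the roughly 2% that users find workable in your new assay. Vehicle-normalized data would not reveal the slowdown.

First, set up fragment-free reactions in triplicate with 5% DMSO, with 10% PEG 200 and with neither. PEG 200 has a record of use for mimic dose responses, but no direct comparison of rates backs it, so it needs its own wells.

Second, read uncleaved and fully cleaved mimic in each mixture, and use those signals to calculate initial rates. This keeps an optical change from passing for inhibition. Proceed only if the solvent-free reaction clearly cleaves.

Third, commit the powder. Use DMSO if it costs no activity. If it repeatedly lowers the rate, and PEG 200 both maintains cleavage and dissolves a small sample, make PEG stocks and assay at 10%. Failing that, concentrate the DMSO stocks to reach a percentage that preserves cleavage. Then run the curves with matched-solvent and solvent-free controls.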